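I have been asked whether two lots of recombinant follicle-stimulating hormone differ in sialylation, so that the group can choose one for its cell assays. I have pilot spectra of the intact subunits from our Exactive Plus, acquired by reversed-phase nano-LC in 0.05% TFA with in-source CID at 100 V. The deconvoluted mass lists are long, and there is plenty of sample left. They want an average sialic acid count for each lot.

Those averages will mislead if I count TFA adducts as glycoforms, so I will look for satellites in 113.993 Da steps. Even maximum in-source CID can leave them untouched. I will reacquire with All Ion Fragmentation at its minimum, 10 eV, since collision-cell activation can cut adducts roughly tenfold. If separation allows, I will also replace TFA entirely with 0.05% difluoroacetic acid, because halving or blending it leaves adducts. The evidence is narrow, so I will compare activation on and off, checking both satellites and sialic acid loss (291.095 Da) before averaging.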